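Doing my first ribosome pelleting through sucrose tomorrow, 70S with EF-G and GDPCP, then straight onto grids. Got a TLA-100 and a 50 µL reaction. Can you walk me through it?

I'd spin the reaction through a small 1.1 M sucrose cushion, keeping GDPCP in every solution so that EF-G stays bound. Allow about three hours. These starting conditions assume E. coli ribosomes.

1. Chill the rotor and centrifuge to 4 °C. Make the cushion in your reaction buffer, typically 20 mM HEPES at pH 7.5, 100 mM potassium acetate, 10 to 15 mM magnesium acetate and 1 mM DTT, with 0.5 mM GDPCP.
2. Form the complex with around 0.5 to 1 µM 70S, a fivefold to tenfold excess of EF-G and 0.5 to 1 mM GDPCP. Incubate for 10 minutes at 37 °C, chill, and save 5 µL.
3. Put 125 µL of cushion in a thick-wall polycarbonate TLA-100 tube, which holds about 200 µL, and gently layer the reaction on top. Balance by weight with a matching tube, and mark the outward wall, because the pellet will be glassy or invisible.
4. Spin at 80,000 to 90,000 rpm for 60 minutes.
5. Promptly remove the supernatant from the top down, away from the mark, and keep it. Quickly rinse with 100 µL of cold, sucrose-free buffer, since leftover sucrose spoils contrast.
6. Add 20 µL of buffer with GDPCP, leave on ice for 15 minutes, and resuspend gently without bubbles. Clear aggregates for five minutes in a cold microfuge.
7. Measure A260, where an absorbance of 1 corresponds to about 24 nM 70S. Blank with the same buffer, because GDPCP absorbs strongly. Aim for 100 to 300 nM on holey grids, or 50 to 100 nM on thin continuous carbon.
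8. Freeze promptly, using 3 µL per glow-discharged grid at 4 °C and 100% humidity, with blots of 3 to 5 seconds.

If recovery is poor, soak the marked wall again before respinning the supernatant. EF-G can dissociate during the spin, so supplement half your sample with 1 to 2 µM EF-G before freezing. Also freeze a grid of the diluted, unpelleted reaction, which may give the best occupancy.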